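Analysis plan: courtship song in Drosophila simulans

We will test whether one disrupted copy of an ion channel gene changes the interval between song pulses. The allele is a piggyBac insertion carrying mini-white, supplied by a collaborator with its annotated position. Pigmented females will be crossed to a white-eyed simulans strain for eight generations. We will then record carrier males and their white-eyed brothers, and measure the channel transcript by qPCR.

Line identity will be settled before recording. An unlisted second insertion could separate during crossing, and selecting strong pigment could discard a paler intended allele. Each generation, we will compare flies matched for age and sex, breed every shade separately, and then genotype the founders with one transposon primer and one flanking primer. Only junction-positive lines will continue, and they will be retested once carriers show a single shade. Neither lethality nor altered expression will establish identity, because another insertion can accompany both. Excluding tightly linked extra copies will require copy-number measurement.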